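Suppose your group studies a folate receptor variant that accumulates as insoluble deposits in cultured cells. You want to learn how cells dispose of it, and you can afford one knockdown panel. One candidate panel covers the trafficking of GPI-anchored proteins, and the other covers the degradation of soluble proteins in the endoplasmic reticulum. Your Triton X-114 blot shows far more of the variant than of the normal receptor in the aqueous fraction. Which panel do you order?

Your choice depends on whether those aqueous molecules lack an anchor, and this blot cannot tell you. Deposited protein can carry its lipid into the water phase, most likely hidden within the aggregate.

So go back to whole Triton X-114 lysate and bring it to 3 M guanidine hydrochloride for 45 minutes at room temperature, ahead of any partitioning. Dilute about sixfold with detergent-containing buffer and separate at 37°C. Could you simply add the phospholipase PIPLC to that diluted mixture? You would risk a second wrong answer, because half-molar guanidine can prevent cleavage. Instead, take away the water phase and redissolve each 50 µL of detergent phase with 550 µL of cold 0.1% Triton X-114 in PBS. Allow 2.5 hours at room temperature with or without 8 U PIPLC, then partition once more.

If unfolding drives the variant into detergent and the enzyme takes it out, favor the anchored-protein panel. Experience with this procedure is narrow, so trust a negative only when an endogenous anchored protein shifts in the same tube.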